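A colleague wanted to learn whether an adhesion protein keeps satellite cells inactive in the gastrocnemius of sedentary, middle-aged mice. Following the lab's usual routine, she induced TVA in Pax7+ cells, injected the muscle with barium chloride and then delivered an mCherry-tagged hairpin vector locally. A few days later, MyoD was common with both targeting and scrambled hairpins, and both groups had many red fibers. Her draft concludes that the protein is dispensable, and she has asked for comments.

Satellite cells bearing TVA can be transduced in useful numbers without injury when concentrated RCAS is given repeatedly by vein, even though the vector prefers dividing cells. The barium chloride activated both groups, so these sections cannot show whether the protein maintains quiescence.

She should repeat the experiment with the leg untouched. Tail-vein injections should start three days after tamoxifen and run for three days in a row. After verifying in a subset that fibers are unlabeled at 72 hours, she should harvest three weeks after the last dose and fix immediately.

The scrambled group should then provide a quiet baseline, with over 95% of red single cells expressing Pax7 and under 5% expressing MyoD. Against that, a higher MyoD+ fraction and a higher ratio of red fibers to red single cells, calculated per mouse, would indicate activation of the transduced cells.

Support for this route is limited, and other groups' experience is uneven. She should first establish how many Pax7+ cells it labels at this age, adding receptor-negative mice for background and EdU during dosing to test for selection of dividing cells.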